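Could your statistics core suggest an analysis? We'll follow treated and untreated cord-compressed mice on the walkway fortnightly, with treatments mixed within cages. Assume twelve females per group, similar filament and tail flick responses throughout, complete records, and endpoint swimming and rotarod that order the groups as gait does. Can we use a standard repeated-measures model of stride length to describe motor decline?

Cage effects are what reviewers usually raise, but mixing treatments within cages keeps them from being confounded with treatment.

We also ask whether groups differ in another contributor to the score. Head size, for instance, biases some template-scaled dopamine brain scans, making small-headed patients read too high. For gait after compression, the candidate is pain: a more sensitive group can take short, wide steps, probably guarding, and appear weaker despite greater capacity.

That requires unequal sensitivity. Under your assumptions sensitivity is similar, and both swimming, which unloads the paws, and rotarod, kept late to avoid possible rehabilitation, agree with the walkway. These are the conditions in which gait is a reasonable motor measure. Go ahead with one mean stride length per mouse per visit, and fit treatment, time and their interaction, with random effects for mouse and cage.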